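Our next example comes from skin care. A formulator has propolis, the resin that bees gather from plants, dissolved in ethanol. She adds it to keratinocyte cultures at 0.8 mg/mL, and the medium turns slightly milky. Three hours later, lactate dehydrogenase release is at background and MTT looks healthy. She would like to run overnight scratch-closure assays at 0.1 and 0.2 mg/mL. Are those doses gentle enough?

Notice the milkiness. Resin has left solution, so she doesn't know what exposure she tested. A mixture four to eight times weaker might keep harmful constituents available and make membranes leak. That explanation is unproven, and the slim evidence comes from other material, so she has to look.

Have her run doubling concentrations from 0.0125 to 0.8 mg/mL, which include both working doses, all with equal ethanol. She measures the released enzyme after the full overnight exposure. She subtracts the vehicle reading, divides by full lysis minus vehicle, and multiplies by a hundred. Now she climbs from the weakest dose. Once one exceeds ten percent, it and everything above it are out. And if MTT disagrees? Leakage wins, because injured cultures can keep reducing the dye for a while.

She should also spin cell-free mixtures gently and see whether the share of absorbance removed rises with dose. Then she adds propolis to lysate to check for assay suppression. Finally, she checks leakage in the scratch wells themselves, against scratched vehicle controls.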